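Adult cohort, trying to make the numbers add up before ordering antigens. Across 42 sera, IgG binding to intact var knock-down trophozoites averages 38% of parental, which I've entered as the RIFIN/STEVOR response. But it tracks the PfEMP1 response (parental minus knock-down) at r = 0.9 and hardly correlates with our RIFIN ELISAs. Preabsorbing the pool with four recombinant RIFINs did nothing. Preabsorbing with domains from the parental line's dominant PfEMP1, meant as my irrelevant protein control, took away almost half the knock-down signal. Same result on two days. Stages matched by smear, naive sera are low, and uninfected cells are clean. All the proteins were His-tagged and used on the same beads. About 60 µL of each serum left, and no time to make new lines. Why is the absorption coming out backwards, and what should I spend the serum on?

Your knock-down very likely still displays PfEMP1, so your irrelevant control was a specific absorption. That also explains the r = 0.9 and poor RIFIN correlation. Shared tags and beads argue against an absorption artefact. Relabel the 38% as residual binding and hold the antigen order.

I'd proceed in this order:

1. Without using cohort serum, stain both lines with a monoclonal or animal antiserum against the dominant PfEMP1. Check drug selection and run var qPCR for incomplete silencing or switching.
2. Absorb the pool with increasing amounts of PfEMP1 domains until depletion plateaus, testing both lines alongside an unrelated His-tagged protein. Almost half is a lower estimate, because recombinant domains miss some native epitopes.
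3. Strip leftover PfEMP1 with mild trypsin, which should spare RIFINs (1 mg/mL cleaves them too). Try 0, 5 and 10 µg/mL for 15 minutes at 37 °C, add inhibitor, wash, and look for a plateau in pool binding. Confirm PfEMP1 removal with your specific antibody and RIFIN/STEVOR survival by western blot. A borrowed, matched SBP1 knockout, which cannot surface PfEMP1, could replace digestion.
4. Then spend about 20 µL per serum on both lines, mock-treated and trypsinised. Duplicate 25 µL stains at 1:20 use 10 µL, leaving room for losses. If your PfEMP1 resists trypsin, use PfEMP1 or control absorption instead.

After background subtraction, divide trypsinised knock-down by mock parental to estimate the non-PfEMP1 share. The rest is PfEMP1, overestimated if trypsin removes other targets.

What survives isn't necessarily RIFIN/STEVOR. Still, four RIFINs can't exclude such a large family, so if substantial signal remains, choose RIFINs and STEVORs that your line transcribes. If little remains, put the money into PfEMP1 domains.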